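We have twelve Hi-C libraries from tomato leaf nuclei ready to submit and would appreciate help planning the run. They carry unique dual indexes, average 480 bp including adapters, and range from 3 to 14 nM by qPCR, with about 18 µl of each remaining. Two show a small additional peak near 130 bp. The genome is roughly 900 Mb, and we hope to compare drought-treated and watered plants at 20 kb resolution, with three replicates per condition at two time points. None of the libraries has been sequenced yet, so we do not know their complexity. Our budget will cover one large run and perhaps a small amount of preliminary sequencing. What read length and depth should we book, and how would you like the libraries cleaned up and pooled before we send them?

Book paired-end 150 bp reads and provisionally allow 250 to 300 million pairs per library, or 3 to 3.6 billion in total, but run a small pilot before committing. Your inserts are about 350 bp, so paired-end 100 bp also works if it is appreciably cheaper, with slightly poorer mapping in repeats.

At 20 kb you have about 45,000 bins. If 30 to 40% of raw pairs become unique valid contacts, each library will give 75 to 120 million, comfortably enough for individual maps at that resolution. Subtle drought effects at long distances may still need 40 to 100 kb bins. Keep replicates separate for statistics and merge them for display.

The 130 bp peaks are almost certainly adapter dimers, which cluster preferentially and waste reads. Bring those two libraries to 50 µl, do a 0.8x SPRI bead cleanup and elute in about 17 µl of 10 mM Tris. Repeat the trace and qPCR, aiming for under 0.5% dimer. Leave the other ten alone, since cleanup costs material.

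For the pilot, pool equimolarly by qPCR. Taking 6 fmol each uses 2 µl of your weakest library, and you can dilute aliquots of the stronger ones for accurate pipetting. Keep the remainder unpooled so you can rebalance. About 2 to 5 million pairs each will reveal mapping rate, dangling ends and long-range cis contacts. It estimates complexity only roughly, but even a few percent of nonoptical duplicates at that depth is a warning. Remake a poor library if possible, because extra sequencing will not rescue it.

For the main pool, 30 fmol each would give roughly 120 µl at 3 nM once topped up with Tris. Adjust the proportions using the pilot, and confirm the required volume and concentration for the booked flow cell before diluting. Send it frozen in a low-bind tube with the traces and index sheet, and run all twelve in every lane so treatment is not confounded with lane.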